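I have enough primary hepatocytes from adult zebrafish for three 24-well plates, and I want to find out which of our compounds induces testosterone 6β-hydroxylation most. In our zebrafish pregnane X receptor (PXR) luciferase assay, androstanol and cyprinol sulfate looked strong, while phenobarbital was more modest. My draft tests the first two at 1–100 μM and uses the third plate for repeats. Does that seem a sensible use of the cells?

Give the third plate to phenobarbital, and take it up to 3 mM. It could well be your best inducer, reaching around twice the activity of androstanol, while cyprinol sulfate may hardly exceed vehicle. Reporter curves are useful for placing doses, but their heights can misrank enzyme induction. The absence of the constitutive androstane receptor in fish is no reason to omit phenobarbital, which activates PXR at high concentrations.

Use triplicates of vehicle and 0.03, 0.1, 0.3, 0.6, 1, 2 and 3 mM. The midpoint should fall near 1 mM, so a 100 μM ceiling would hide most of the response. Centre the other two series on their reporter midpoints. After 48 hours, check viability and measure the 6β product separately from other hydroxytestosterones. Normalise to protein, fit Hill curves, and rank the hepatocyte maxima, flagging any curve that is still rising.

Save medium at the start and end, too. Hepatocytes may consume steroids and bile salts, and measuring the parent compounds would check that untested idea. These expectations rest on little evidence, so trust your own curves.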